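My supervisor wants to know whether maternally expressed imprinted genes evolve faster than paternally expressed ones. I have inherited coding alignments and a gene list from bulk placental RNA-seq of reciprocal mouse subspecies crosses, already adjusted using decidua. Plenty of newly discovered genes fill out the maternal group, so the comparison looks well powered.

Group membership matters more than my substitution model. Maternal cells lining the invasion zone stick to placenta yet are scarce in whole decidua, so their genes can survive adjustment with strong maternal bias in both crosses. I might end up measuring the evolution of uterine genes. I will run the comparison on validated imprinted genes and look up the newcomers in spatial data. Trophoblast expression alone will not admit them. Each stays out, marked unresolved, until verified fetal cells show that it favors the maternal allele.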